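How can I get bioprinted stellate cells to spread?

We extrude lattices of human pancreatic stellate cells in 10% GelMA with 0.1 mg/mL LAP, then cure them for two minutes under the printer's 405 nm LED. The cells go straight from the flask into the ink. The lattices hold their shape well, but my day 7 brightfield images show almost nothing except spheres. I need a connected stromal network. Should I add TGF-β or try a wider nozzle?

**Best answer:** Do a live/dead stain first, because those spheres may be dying. Stellate cells can tolerate LAP or 405 nm light separately yet be killed by the combination, even at settings considered gentle. Neither TGF-β nor a wider nozzle would fix that. Crosslinking radicals are the likely cause, although this is an inference.

Antioxidants in the ink can hinder curing, so load the cells beforehand with N-acetylcysteine (NAC), a scavenger and glutathione precursor.

1. Make 1 M NAC (163 mg/mL) in water, adjusted to pH 7 with sodium hydroxide.
2. **Just before harvest, give the cells 5 mM NAC in medium for two hours at 37 °C.** Going higher can protect less well.
3. Wash three times with PBS, then detach and pellet them.
4. Resuspend at one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. Check your weighing, since the common 0.1% w/v is ten times more LAP.
5. Print and cure promptly. Dose is irradiance multiplied by time, and 5.5 mW/cm² for 120 seconds gives a starting dose of 660 mJ/cm².
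6. Culture in ordinary medium and look for connected, star-shaped cells by day 7.

Protection is partial, and printing adds stresses of its own, so pilot lattices with and without NAC. Use the least LAP and light that give the stiffness you need. To quantify survival, digest with 3 mg/mL collagenase for 30 minutes and run annexin V/propidium iodide cytometry. If death persists, compare untreated cells with cells given light, LAP or both, all without gel, to isolate photochemical damage.

Finally, compare ACTA2, CTGF, IL6 and LIF expression with monolayers to check for unintended activation. Support for this approach extends only to a week in 10% gels of roughly 10–20 kPa, so validate softer inks, more LAP or longer cultures yourself.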